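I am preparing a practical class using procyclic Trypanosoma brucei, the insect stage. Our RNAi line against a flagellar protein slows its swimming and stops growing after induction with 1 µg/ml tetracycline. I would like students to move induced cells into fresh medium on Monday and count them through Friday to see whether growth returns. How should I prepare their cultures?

Use as little inducer as gives the complete effect, because anything surviving the wash could prolong knockdown through the class. In bloodstream forms, doxycycline near 300 pg/ml can arrest growth yet wash out adequately, while tetracycline takes roughly 2 ng/ml and is reportedly more erratic. Those figures rest on one line and may not transfer to procyclics. Try threefold doxycycline steps on both sides of 300 pg/ml, with tetracycline-free serum, extending upward if necessary. Select the lowest dose that repeatedly matches your present growth curve, then rehearse the washout and check that target mRNA returns.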